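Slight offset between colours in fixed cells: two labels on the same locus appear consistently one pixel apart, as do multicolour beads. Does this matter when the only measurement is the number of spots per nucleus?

No, it doesn't matter for counting spots. A consistent one-pixel shift changes where a spot appears, but not how many there are. Because the beads show it too, it comes from the optics, usually chromatic aberration or slight filter or camera misalignment.

Count in each channel separately, or just in the better one, rather than on a merged image. If your software requires a spot to appear in both colours, allow a matching distance of two or three pixels so that true pairs aren't missed or counted twice.

Keep the bead images in case you later want distances or colocalisation, when you would use them to register the channels. For now, carry on as you are.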